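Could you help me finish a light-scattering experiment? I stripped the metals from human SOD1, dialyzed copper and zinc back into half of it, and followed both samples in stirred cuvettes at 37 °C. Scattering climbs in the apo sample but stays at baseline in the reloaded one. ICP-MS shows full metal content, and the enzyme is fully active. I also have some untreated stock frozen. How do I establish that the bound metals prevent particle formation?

Most people would repeat the ICP-MS and activity assays, then credit the metals. Both can look perfect after added copper has irreversibly oxidized free cysteines, and such protein may fail to aggregate whichever instrument watches it.

First compare thiols in the untreated, apo and reloaded samples. Incubate 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. On SDS-PAGE, each labeled cysteine shifts the band upward. If reloading reduced labeling, look for +32 or +48 Da by intact mass spectrometry.

Next measure the untreated stock's metals, and shake it alongside reloaded protein at 37 °C with a Teflon bead, at pH 3 in 1 M guanidine. Cell-metalated SOD1 typically starts aggregating within 10 to 35 hours. Also strip some reloaded protein and repeat your cuvette run.

Credit the metals if thiols survive and scattering returns. Otherwise, compare untreated with apo protein and report actual occupancy. Metals probably do protect, and oxidation's link to the block is only correlational, so let these controls decide.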